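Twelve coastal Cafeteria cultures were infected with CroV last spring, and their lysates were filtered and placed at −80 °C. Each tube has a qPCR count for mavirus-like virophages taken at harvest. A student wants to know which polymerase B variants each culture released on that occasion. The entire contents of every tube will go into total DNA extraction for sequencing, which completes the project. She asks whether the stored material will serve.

Rejecting these tubes would confuse infectivity with DNA survival. Freezing reportedly inactivates free mavirus-like particles, which is why stocks intended for regrowth are kept as integrated copies in frozen, cloned cells. These tubes, however, are destined only for extraction.

Reads derive from amplified templates, and available templates equal genome concentration times volume times extraction efficiency. No term depends on the infectious fraction, and DNA keeps well at −80 °C. She should therefore thaw once, extract alongside a blank, confirm sufficient template by qPCR, and sequence polymerase B as planned.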